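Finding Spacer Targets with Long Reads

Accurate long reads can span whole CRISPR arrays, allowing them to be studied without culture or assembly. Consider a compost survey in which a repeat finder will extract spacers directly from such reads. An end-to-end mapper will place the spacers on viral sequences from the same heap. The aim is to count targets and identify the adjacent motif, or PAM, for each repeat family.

The usual workflow passes the finder's output straight to the mapper, which assumes that every reported base is spacer. When a repeat is called too short, its remaining bases travel with each query. An end-to-end mapper cannot clip them and may reject true targets. Even an accepted target yields the wrong flank if the surplus covers the PAM.

The established example involves roughly eight bases in CRISPRCasdb's annotation of clustered short arrays in Leptospira interrogans serovar Lai. Because its frequency in other settings is undetermined, long arrays and other finders also warrant inspection.

Group spacers by repeat family and collapse duplicates, since many reads of one spacer naturally share their ends. Orient the distinct spacers consistently and stack them from each end. Compare the repeat, on both strands, with a characterized relative where available. A nearly universal terminal block reveals misassignment, without explaining why it occurred. A single common base is insufficient.

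The case for correction rests on restoring the repeat, as improved searching has yet to be demonstrated. Retain boundaries where both ends vary. Where a block appears, assign it to the adjoining repeat, then map the shortened spacers and read their flanks.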